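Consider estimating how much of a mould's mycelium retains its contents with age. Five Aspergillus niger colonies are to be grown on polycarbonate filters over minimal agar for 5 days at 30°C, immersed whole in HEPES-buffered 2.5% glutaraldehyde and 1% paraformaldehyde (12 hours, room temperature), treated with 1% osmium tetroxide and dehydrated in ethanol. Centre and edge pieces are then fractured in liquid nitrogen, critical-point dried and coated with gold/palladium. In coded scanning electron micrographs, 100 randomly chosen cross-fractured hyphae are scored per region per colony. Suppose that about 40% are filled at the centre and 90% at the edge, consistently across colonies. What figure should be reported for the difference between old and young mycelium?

The comparison is paired within each colony, the images are coded, and 500 hyphae are scored for each region, so the counting is sound. The question is whether a hypha that looks empty was empty in life, since fixation and ethanol can extract material and shrink cytoplasm.

To create this gap, processing would have to clear out about half of the centre hyphae while sparing nearly all those at the edge. Glutaraldehyde and formaldehyde cross-link cytoplasmic protein into a gel, osmium stabilises membranes, and the wall encloses the result. Losing small solutes and some lipid changes the texture of the contents, and shrinkage can pull them away from the wall, but neither normally leaves a bare tube. Twelve hours is ample for fixative to penetrate a thin colony, and fracturing comes only after the contents are fixed. Both regions also pass through the same baths, and with 90% of edge hyphae filled, processing can have emptied no more than about 10% there. Old hyphae that look hollow because they have vacuolated or lost their cytoplasm are showing the very change being measured. Preparation is therefore not a plausible source of a difference this large.

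The difference is 90% minus 40%, or 50 percentage points. Binomial counting error gives a rough standard error of 2.6 points, although the reported confidence interval should come from the five paired colony differences, because the colony is the independent replicate.

**Report that the proportion of filled hyphae is about 50 percentage points lower in old mycelium than in young, at 40% in the centre against 90% at the edge.**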